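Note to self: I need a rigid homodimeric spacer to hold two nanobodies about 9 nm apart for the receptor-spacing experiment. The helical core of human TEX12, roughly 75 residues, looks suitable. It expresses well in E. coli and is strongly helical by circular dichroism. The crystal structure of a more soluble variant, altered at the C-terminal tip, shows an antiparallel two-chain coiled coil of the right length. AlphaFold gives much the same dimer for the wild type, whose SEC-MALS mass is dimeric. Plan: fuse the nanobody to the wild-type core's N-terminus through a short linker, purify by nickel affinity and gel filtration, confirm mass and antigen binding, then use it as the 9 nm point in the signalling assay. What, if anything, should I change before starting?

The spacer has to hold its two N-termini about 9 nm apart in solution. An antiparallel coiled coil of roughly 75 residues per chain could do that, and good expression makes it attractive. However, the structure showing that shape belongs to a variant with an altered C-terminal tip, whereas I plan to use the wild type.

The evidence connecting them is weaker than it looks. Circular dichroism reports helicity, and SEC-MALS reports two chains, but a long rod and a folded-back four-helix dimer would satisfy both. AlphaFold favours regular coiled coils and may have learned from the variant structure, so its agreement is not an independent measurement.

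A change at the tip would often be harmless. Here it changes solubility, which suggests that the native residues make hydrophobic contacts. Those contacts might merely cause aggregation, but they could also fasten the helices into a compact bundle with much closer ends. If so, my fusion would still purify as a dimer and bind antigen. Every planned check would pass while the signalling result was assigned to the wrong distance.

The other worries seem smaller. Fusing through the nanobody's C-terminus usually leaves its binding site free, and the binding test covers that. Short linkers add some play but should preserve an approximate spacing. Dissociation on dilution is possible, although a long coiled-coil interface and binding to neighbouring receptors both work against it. The core's shape remains the main uncertainty. Could I avoid it by using the crystallised variant? That would only exchange one assumption for another. If the tip can influence the fold, it can also influence how many chains associate, and I have neither a solution mass nor a solution length for that protein.

I need a measurement that separates the two shapes. At 1.5 Å per residue, a continuous helix of this size spans around 11 nm, whereas a pair of hairpins would be little over half as long and noticeably thicker. Small-angle X-ray scattering can readily distinguish them, particularly without nanobodies attached. My present evidence cannot tell me which it will find.

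Before making the fusion, I will run SEC-SAXS on the bare wild-type core and compare its maximum dimension and cross-sectional radius with the crystal dimer. It becomes my 9 nm spacer only if it is a long, thin two-helix rod. A short, thick particle means replacing it with a spacer whose length and chain number are established in solution. Folding back is a risk I have inferred, but I am confident that the spacing is unsupported until measured.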